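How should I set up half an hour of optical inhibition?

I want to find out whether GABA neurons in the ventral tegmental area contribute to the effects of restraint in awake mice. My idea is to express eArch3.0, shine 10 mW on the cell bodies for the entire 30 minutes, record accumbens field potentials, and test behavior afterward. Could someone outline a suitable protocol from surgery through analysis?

Best answer: The most important change is to use eNpHR3.0. Under your conditions, its effect on accumbens oscillations persists for 30 minutes and is sufficient to alter subsequent behavior. The effect of eArch3.0 dwindles over one minute, so your original design might undervalue these neurons. Outcomes vary from lab to lab, which makes the firing check below part of the protocol.

1. Inject Cre-dependent AAV5 encoding eNpHR3.0 into both sides of the VTA in Vgat-Cre mice, at 0.5 µL per site. Aim for −3.4 mm AP and ±0.5 mm ML from bregma, 4.5 mm beneath the brain surface. Prepare fluorophore-only controls alongside them.
2. About four weeks later, implant 200 µm, 0.22 NA fibers and your electrodes. Allow recovery, and complete the work six to eight weeks after injection.
3. In a few mice, find responsive VTA units with one-second pulses separated by ten seconds. Shuffle the light-on and light-off bins 30,000 times, and keep units whose real decrease exceeds 95% of the shuffled differences. Passing this test establishes only that a cell responds to light.
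4. Follow those units during restraint before, throughout and after 30 minutes of continuous 532 or 561 nm light at 10 mW.
5. Convert each time bin to 100 × firing rate ÷ light-off rate during restraint. Compare each bin with 100% using one-sample t tests, dividing your significance threshold by the number of bins. Examine early, late and post-light firing separately, because a session average conceals the time course.
6. If firing creeps back or rebounds, try a shorter exposure and record again, or validate a different inhibitor.
7. Measure accumbens power near 4 Hz while the mice are restrained. Inhibition lowers it in that state, but not in familiar surroundings.

Once suppression holds through the final bin, run the full cohort with eNpHR3.0 and give the controls identical light.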